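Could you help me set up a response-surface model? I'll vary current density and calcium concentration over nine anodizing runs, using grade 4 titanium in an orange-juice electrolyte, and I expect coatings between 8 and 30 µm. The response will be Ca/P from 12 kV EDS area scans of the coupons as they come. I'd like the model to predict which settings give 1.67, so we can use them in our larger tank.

Change the response before fitting anything. Coatings of this kind can give Ca/P several tenths higher face-on than in cross-section. A model aimed at a face-on 1.67 could steer you away from mostly hydroxyapatite coatings and toward settings that make none you can detect. Subtracting a constant won't repair it, as some coatings read alike both ways.

For all nine runs, take your area scans and thin-film X-ray diffraction patterns before cutting. Prepare polished sections and scan three lines across each coating at 12 kV, sampling three points per micrometer. Use atomic Ca/P in the outer 2 µm as the response. Keep the face-on values in a neighboring column, since it is unresolved whether the gap reflects mixed sampling depths or calcium-rich residue lost during polishing.

Sections track diffraction better overall, although their absolute accuracy isn't established and a mixed-phase coating can read low while containing hydroxyapatite. Fit the section values, make a fresh coupon at the predicted settings, and move to the larger tank once diffraction shows it is mostly hydroxyapatite.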